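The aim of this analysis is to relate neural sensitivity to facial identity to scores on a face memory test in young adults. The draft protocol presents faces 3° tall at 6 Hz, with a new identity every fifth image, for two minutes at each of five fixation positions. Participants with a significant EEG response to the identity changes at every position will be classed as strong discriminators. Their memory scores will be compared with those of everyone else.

The grouping requires one amendment: face height will rise to 6.7°, around which detection stops improving. At 3°, the weakened response would leave only about a seventh of ordinary adults in the strong group, and position would not evidently cease to matter. The memory comparison would largely rest on who happened to clear the threshold.

Detection will be scored on pooled occipitotemporal channels, summing segments around group-selected oddball harmonics other than multiples of 6 Hz. We will require (target amplitude − noise mean)/noise SD to exceed 1.64, using about 20 surrounding bins without the adjacent and two most extreme ones. The 6 Hz response will confirm synchronization only, since it survives even when faces are too small.

Even with larger faces, about a third of participants may miss somewhere. We will therefore retest before labeling anyone weak, and use baseline-corrected amplitude as the main predictor of memory. The primary position will be just below the nasion. Its advantage is uncertain, so we will repeat the analysis at the other four.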